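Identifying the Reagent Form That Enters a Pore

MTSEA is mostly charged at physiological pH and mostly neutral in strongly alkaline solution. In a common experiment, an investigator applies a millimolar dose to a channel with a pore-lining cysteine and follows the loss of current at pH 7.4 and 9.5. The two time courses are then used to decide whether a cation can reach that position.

A quick reading may wrongly dismiss the charged form because its concentration fell tenfold while modification slowed only about twofold. Yet a nearly saturated reaction can behave just this way. Bound reagent apparently waits for the protein to expose the cysteine, which sets a minimum time constant. Increased thiolate reactivity does little to shorten that wait.

To distinguish the species, record at two widely spaced totals, such as 2 and 0.1 mM, at each pH. Correct for rundown, assess inhibition after washout, and scavenge permeating reagent with intracellular cysteine. Divide each total into charged and neutral concentrations, taking the charged share as 1/(1 + 10^(pH − pKa)), with pKa near 8.5.

For each candidate concentration C, fit τ = a + b/C without forcing a to zero. The minimum time constant is a, and the half-maximal concentration is b/a. Prefer the candidate that ranks all conditions correctly along a single rising line.

Support for this behavior is narrow, and its conformational explanation is tentative. Where a proves negligible, bimolecular scaling is appropriate.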